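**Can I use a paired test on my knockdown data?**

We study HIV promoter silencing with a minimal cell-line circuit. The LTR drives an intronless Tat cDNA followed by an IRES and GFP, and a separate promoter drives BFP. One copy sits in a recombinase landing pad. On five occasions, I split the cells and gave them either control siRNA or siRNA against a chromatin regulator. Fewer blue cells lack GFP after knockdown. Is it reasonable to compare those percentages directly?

**Best answer**

Yes. Two-color reporters can exaggerate latency when the constitutive cassette lies in the intron separating the tat/rev coding exons, because that can starve the system of both proteins. Your Tat comes from a cDNA, so there is no such intron to disrupt, and your GFP message needs no Rev. The single landing pad also rules out differences in copy number caused by inoculum.

For each sample, divide the live GFP-negative, BFP-positive count by the total live BFP-positive count. Subtract the control value from the knockdown value for each occasion. Plot the five pairs and, provided no difference is wildly out of line, run a paired t test. The 95% confidence interval is the mean difference ± 2.776 × SD/√5, using the SD of the differences.

As usual, verify the knockdown and repeat with an independent siRNA. Experience with reporter designs is mixed across labs, so check your circuit's responsiveness with a routine TNF control. You can then read the change as reduced silencing of this circuit.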